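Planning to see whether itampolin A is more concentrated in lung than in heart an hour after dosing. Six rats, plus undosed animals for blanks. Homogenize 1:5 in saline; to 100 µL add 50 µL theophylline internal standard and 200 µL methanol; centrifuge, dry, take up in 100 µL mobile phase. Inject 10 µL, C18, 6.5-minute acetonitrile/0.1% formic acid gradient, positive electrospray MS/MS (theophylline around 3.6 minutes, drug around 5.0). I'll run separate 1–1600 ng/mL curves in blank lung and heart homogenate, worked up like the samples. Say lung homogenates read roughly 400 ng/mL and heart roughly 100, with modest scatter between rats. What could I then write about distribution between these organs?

You could write that, one hour after dosing, total itampolin A concentration was about four times higher in lung than in heart. Taking 1:5 to mean 1 g of tissue in 5 mL of final homogenate, that is roughly 2,000 ng/g against 500 ng/g. If you added five volumes of saline, the figures become about 2,400 and 600 ng/g, with the same ratio.

Both readings lie well within the calibrated range, and each rat supplies both organs, so differences in dose received or clearance largely cancel. Calculate the lung-to-heart ratio for each animal and report the geometric mean with its confidence interval, or use a paired test on log concentrations. With modest scatter, six rats are ample for a fourfold difference.

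Could ion suppression create the gap? Methanol precipitation leaves phospholipids and other material in the extract, and lung and heart will differ in what they leave. Theophylline elutes about 1.4 minutes before the drug, so it cannot be relied on to track suppression at the drug peak. However, each organ is read against standards in its own homogenate, taken through the same workup. If heart extract halved the drug signal, it would halve it in the heart standards too, and the calculated concentration would be unchanged. The same reasoning covers differences in extraction recovery.

What remains is variation between the blank tissue and that of the dosed rats. To explain the result, this would have to produce a roughly fourfold bias, consistently across six animals, which is implausible for the same organs prepared in the same way. The comparison stands as planned.

Suitable wording would be: "At 1 h after dosing, itampolin A concentrations were approximately fourfold higher in lung than in heart (about 2.0 versus 0.5 µg/g wet tissue; n = 6)."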